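A day after transfection, two wells can give the same reporter glow although one contains a more potent signalling protein. Overexpression probably drives the response to its ceiling, letting the weaker variant catch up. Less plasmid or an earlier reading can separate them. In general, generous supply can conceal unequal quality.

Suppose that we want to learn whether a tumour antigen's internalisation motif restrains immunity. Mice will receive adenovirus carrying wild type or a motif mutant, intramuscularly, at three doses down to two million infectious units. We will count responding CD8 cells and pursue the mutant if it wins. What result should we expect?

This plan also compares variants under abundant expression.

| Reporter assay | Immunisation |
|---|---|
| Two signalling proteins | Two antigens |
| Heavy transfection | Potent vector |
| Equal glow | Equal CD8 responses |

Expect strong responses that may tie even if the mutant is better, making the motif seem irrelevant.

The remedies match less well. Adenovirus can hide an advantage across a dose series, possibly because a smaller dose reaches fewer cells but leaves each making ample antigen. The evidence for this is thin, and the size of gap that can be hidden is unknown.

Before abandoning a tied mutant, change the format. Prime and boost about ten mice per group intramuscularly with 1.5 µg of mRNA in lipid nanoparticles, having checked that wild type responds above background but below its adenoviral level. Estimate the mutant-to-wild-type ratio and its confidence interval separately for each platform.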